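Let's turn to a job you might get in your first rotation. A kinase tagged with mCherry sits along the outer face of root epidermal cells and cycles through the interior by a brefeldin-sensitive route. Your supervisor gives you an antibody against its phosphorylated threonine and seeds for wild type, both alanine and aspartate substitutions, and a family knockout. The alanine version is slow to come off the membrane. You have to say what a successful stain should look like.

Most of you would draw antibody signal right over the red edge. But remember that mCherry marks every molecule, and the antibody needs the phosphate. If molecules acquire it as they leave and soon lose it, that edge stays unstained. The slow alanine mutant is your hint to look inside.

So hold them there. Try 10 µM brefeldin A for 30 minutes beside untreated roots, and measure intensity and overlap with mCherry at the edge and inside separately. Give the alanine line and knockout the drug as well.

Now, is aspartate another negative? Blot it alongside wild-type, phosphatase-treated and alanine protein. If it binds while the last two barely do, try it as a positive. No phosphatase can take that epitope away, so it can light up the very edge that wild type leaves dark. That demonstrates detection only.

Success then means aspartate staining tracks mCherry, trapped wild type gains internal staining, and treated negatives don't. We know this pattern from just one antibody, so confirm it and set your cutoffs over independent runs.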